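A sensor designer naturally assumes that testing every candidate at one temperature is fair. Yet a DNA strand that signals by refolding around its target can fall silent at that temperature while still binding, probably because it is already folded. Somewhat warmer or cooler, the rejected strand works.

Molecular simulators make a similar assumption when they shrink all electrical charges by one customary factor. The factor suits magnesium but makes calcium bind too weakly, probably because real calcium keeps more of its charge. A binding site then appears to prefer magnesium. In each case, distance from a suitable setting is mistaken for inferiority.

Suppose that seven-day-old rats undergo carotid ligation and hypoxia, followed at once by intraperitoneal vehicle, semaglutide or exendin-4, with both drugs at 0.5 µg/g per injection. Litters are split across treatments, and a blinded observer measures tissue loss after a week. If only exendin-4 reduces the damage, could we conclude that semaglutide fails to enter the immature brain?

Two unlike compounds are being judged at a single setting, which may lie within the useful range of only one. The dose corresponds to the sensor's temperature or the simulation's factor, and "fails to enter" could be as mistaken as "fails to bind".

What to suspect comes from knowledge of mice. In injured mouse pups, this dose of semaglutide can produce rapid, prolonged hypoglycaemia and deaths, whereas exendin-4 protects without hypoglycaemia. Because low glucose aggravates brain injury, it probably cancels a real benefit. Rats may or may not respond alike, but the proposed conclusion is premature.

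To find out, measure blood glucose in injured rats from every group before dosing and after 30 minutes, 2 hours and 24 hours, and tally deaths. If glucose falls, supplement orally, starting at 2 mg/g, and confirm correction. Then test vehicle, 0.5 and 0.25 µg/g semaglutide, each with and without glucose, treating these mouse doses as starting points.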